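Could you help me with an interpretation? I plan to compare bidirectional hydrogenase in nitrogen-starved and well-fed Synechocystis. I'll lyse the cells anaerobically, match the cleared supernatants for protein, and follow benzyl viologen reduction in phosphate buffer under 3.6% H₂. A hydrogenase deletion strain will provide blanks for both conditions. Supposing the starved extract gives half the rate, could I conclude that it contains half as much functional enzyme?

Most people would ask whether something else reduces the dye, but your deletion blanks account for that. My concern is that each enzyme sample arrives in its own unpurified surroundings. Substances that travel with a target can weaken its signal, and two samples needn't carry equal amounts of them. Analysts meet this when measuring alcohol markers in newborn stool, where a solvent that recovers pure standards well also releases interfering material from real specimens.

Your equivalent of that material is whatever stays dissolved after the spin, probably including small inhibitors or residual oxygen. Both rates are liable to read low. Starvation changes a cell's contents, so they might also read low by different amounts, and you could mistake stronger suppression for less enzyme.

Anaerobic handling alone may not keep these extracts active, and they can stop after about thirty minutes. Pass 0.5 mL of each through a 5 mL desalting column in anoxic buffer. Measure protein afterwards, and adjust to 0.5 mg/mL with fresh reduced glutathione at 2.5 mM, which probably helps reactivate the enzyme. Together these steps roughly double the maximal rate and sustain activity past two hours. Record for about 200 minutes and compare the steepest thirty-minute windows, claiming a difference only if it survives treatment.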